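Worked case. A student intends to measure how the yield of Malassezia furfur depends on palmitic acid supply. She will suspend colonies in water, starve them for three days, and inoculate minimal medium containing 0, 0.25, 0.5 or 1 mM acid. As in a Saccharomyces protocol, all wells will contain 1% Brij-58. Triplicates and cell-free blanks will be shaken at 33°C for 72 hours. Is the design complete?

Begin with what the design holds constant. Every dose is given in one solubilising agent, whose suitability was established in a different species. Holding a component constant makes a comparison fair, but also hides that component's own effect. If it is incompatible with growth, the zero-dose control looks exactly as it should, and all the other doses look just like it.

The student's constant is Brij-58. She should expect a level dose response, from which she might infer either that palmitate is useless to M. furfur or that more than 1 mM is needed. Both inferences would be wrong.

It is an empirical finding, so far unexplained, that Brij-58 suits Saccharomyces fatty acid synthase mutants but permits no growth of lipid-starved M. furfur on palmitic or oleic acid. With 1% Tergitol NP-40 instead, either acid is used efficiently, while the detergent by itself yields nothing.

The design therefore needs one substitution. She should dissolve palmitic acid at 10 mM in warm 10% Tergitol NP-40, filter it, and prepare the lower stocks by dilution in more 10% Tergitol. Rewarming each and diluting it tenfold keeps the carrier at 1% throughout. If her strain is untested, she should first compare the two detergents at 0 and 1 mM, and run the full series once Tergitol gives growth that depends on palmitate.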